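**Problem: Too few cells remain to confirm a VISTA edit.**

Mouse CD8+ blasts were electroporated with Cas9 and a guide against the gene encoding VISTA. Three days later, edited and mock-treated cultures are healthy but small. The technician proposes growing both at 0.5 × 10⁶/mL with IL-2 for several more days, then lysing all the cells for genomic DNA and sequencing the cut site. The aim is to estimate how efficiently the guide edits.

Go ahead with the proposed expansion. Seeding density becomes a concern when a readout needs VISTA protein on the cell surface, as in flow validation or antibody treatment. Under about 3 × 10⁶/mL, mouse CD8+ blasts can lose that protein by the next day, making mock cells resemble knockouts. Here every cell is destined for DNA extraction, and losing surface protein does not alter the sequence at the cut site. Crowding the cultures would only use up medium faster.

1. Maintain both cultures by splitting to the usual 0.5–1 × 10⁶/mL in fresh medium with IL-2.
2. Harvest them on the same day, once there are enough viable cells for the extraction kit.
3. Purify genomic DNA, amplify across the target site, and check the product on a gel.
4. Sequence both samples, using the mock sample to judge background.
5. For amplicon reads, divide the number carrying an insertion or deletion at the site by all aligned reads spanning it. Report this fraction as the editing efficiency at the DNA level.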